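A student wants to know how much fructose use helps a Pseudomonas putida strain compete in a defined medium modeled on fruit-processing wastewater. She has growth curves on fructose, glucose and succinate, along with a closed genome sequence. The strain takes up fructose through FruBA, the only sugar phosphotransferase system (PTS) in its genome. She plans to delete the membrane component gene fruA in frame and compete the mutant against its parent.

Question 1. Begin by checking what else could import the sugar. Does that change her choice of gene?

It does not, and she should delete fruA as planned. Transporter deletions become unreliable in bacteria with several PTS permeases of overlapping specificity, because a second permease can keep supplying the intact pathway. In those organisms, the better target is the first pathway-specific enzyme with no likely substitute. Her strain has just one sugar PTS, so that overlap cannot occur. Removing the permease also avoids trapping fructose phosphate behind a missing enzyme.

Question 2. How should she verify the mutant?

She should inoculate washed cells into medium with fructose as the sole carbon source, include parent and no-carbon controls, and follow them for about 72 hours. The mutant should resemble the no-carbon control. She should then grow both strains on succinate with and without fructose, dividing each strain's area under the growth curve with fructose by its area without. A mutant value within replicate variation of one supports a clean block, while a higher value suggests residual use and a lower one indicates inhibition. Finally, she should confirm normal growth on glucose and show that an intact copy of fruA restores growth on fructose.

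Question 3. How should she measure and interpret the competition?

She should mix distinguishable parent and mutant cells in replicate cultures with and without fructose, supplying succinate in both so that the mutant can grow. After counting each strain at the beginning and end, she calculates the competitive index as the final mutant-to-parent ratio divided by the initial ratio. It should be near one without fructose. If the routine checks pass, she can read an index below one with fructose in the usual way, as the cost of losing access to that food.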